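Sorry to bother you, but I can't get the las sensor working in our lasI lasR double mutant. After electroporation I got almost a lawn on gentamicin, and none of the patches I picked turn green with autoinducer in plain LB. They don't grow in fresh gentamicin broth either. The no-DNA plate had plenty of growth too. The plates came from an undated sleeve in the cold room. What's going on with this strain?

Your strain is probably fine, and the plates are the likely problem. Growth without DNA shows that they aren't selecting, and the failure in fresh gentamicin broth shows that your cells are still sensitive. You almost certainly picked untransformed cells, which is why they don't turn green. That sleeve may be too old, or may have been poured with too little gentamicin or none.

Pour fresh LB plates, adding gentamicin once the agar has cooled to about 55 °C. For P. aeruginosa, 30 µg/mL is usual, though some strains need 50 to 100. Streak the untransformed mutant and a known resistant strain on one, and only the resistant strain should grow.

Then repeat the electroporation, since real transformants will be hard to find in that lawn. Use about 50 to 100 ng of a replicating plasmid, recover in LB for one to two hours at 37 °C, and plate undiluted, 1:10 and 1:100 samples, because heavy inocula can give background growth. The no-DNA plate should stay empty.

Before you start, check that the sensor plasmid carries lasR, because your double mutant can't respond without it. Even Plac-lasR can supply too little LasR in some strain and plasmid combinations, though it works in others, so transform a lasI single mutant alongside. Restreak a few colonies of each and test them with and without 1 µM 3-oxo-C12-HSL for about six hours. Include 10 µM too, since sensitivity varies between setups. If only the single mutant responds, use it as your host, or supply lasR from a promoter validated in your strain.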